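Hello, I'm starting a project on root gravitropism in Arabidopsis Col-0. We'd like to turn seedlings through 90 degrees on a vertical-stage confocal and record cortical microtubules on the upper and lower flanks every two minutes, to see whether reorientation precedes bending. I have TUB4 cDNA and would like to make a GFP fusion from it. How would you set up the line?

Make the T166A substitution before you clone anything else. Unmodified GFP-TUB4 under its own promoter looks convincing in shoots, but it remains in the cytosol in roots, so you would have no angles to measure on either flank. T166A gives strongly labelled root arrays.

1. Change Thr166 to alanine in the full-length cDNA. Aspartate at that position does not help.
2. Clone it into pGWB6, placing GFP at the N terminus. Replace 35S with the 1535 bp upstream of the TUB4 start codon, since 35S-driven GFP-TUB4 can impair seedling growth and survival.
3. Transform Col-0 and screen the root elongation zone, with a wild-type fusion alongside. Look for distinct filaments and tolerate some haze.
4. Measure root elongation and twisting against untransformed seedlings. Obvious defects are not expected, but subtle ones would matter in a bending assay, so compare the bending time course too.
5. Confirm microtubule dynamics with an independent marker before reporting reorientation rates.

Take a T166A line that passes these checks to the vertical stage.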